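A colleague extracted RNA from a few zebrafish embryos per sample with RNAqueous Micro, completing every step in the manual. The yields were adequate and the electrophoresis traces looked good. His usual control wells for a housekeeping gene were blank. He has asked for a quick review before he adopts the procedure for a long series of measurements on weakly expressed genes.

Most people would trust the kit's DNase and a blank housekeeping control. However, that digest can leave genomic DNA that inflates expression estimates, and some may outlast a second treatment. He should start with RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly everything at low input. Evidence for this preference is limited, so he should test 2 ng of RNA without reverse transcription against both a gene and a more sensitive multicopy repeat, with no-template controls. A faint repeat signal alone means traces. If both amplify, he should digest and retest.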